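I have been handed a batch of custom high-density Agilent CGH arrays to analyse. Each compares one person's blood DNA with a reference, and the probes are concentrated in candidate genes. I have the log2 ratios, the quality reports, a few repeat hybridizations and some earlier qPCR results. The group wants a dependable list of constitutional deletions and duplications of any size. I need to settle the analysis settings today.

These ratios come from whole copies being lost or gained, so real probes should sit near −1 or +0.58, often for only two to five probes. Hybridization artifacts tend to drift gently over many more. ADM-2 scores roughly |mean ratio| × √(probe count) / noise, which lets a long drift beat a short real event. Going from threshold 6 to 8 could cost me half the real calls and leave the list barely cleaner. Probe height is what I should select on.

First I will check the derivative log ratio spread, aiming for 0.2 or less and repeating arrays at 0.3 or more. Then I will proceed in this order.

1. I will run ADM-2 at 6, with centralization and GC correction on. Fuzzy Zero stays off because it also removes real calls.
2. I will retain intervals of two or more probes whose absolute mean exceeds 0.3.
3. I will demand that at least a third of the probes reach +0.5 for a gain or −0.8 for a loss, with two required in a three-probe call. This is the key step, since drifts seldom get that far.
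4. I will read every profile, uncalled targets included, grading candidates likely, possible or unlikely against their flanks and the noise. A colleague will review them too.
5. I will confirm anything reportable by qPCR. Even handsome calls can fail, particularly near centromeres.

One run may miss a fifth to a half of calls, so I will use the repeats to estimate our misses.

The cutoffs have little independent validation. Before fixing them, I will count how many confirmed and refuted calls each option keeps, including small known variants, since large ones pass anything. If our real variants look compressed, I will loosen step 3. Any mosaic or tumour sample needs a different analysis, because its real shifts are shallow.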